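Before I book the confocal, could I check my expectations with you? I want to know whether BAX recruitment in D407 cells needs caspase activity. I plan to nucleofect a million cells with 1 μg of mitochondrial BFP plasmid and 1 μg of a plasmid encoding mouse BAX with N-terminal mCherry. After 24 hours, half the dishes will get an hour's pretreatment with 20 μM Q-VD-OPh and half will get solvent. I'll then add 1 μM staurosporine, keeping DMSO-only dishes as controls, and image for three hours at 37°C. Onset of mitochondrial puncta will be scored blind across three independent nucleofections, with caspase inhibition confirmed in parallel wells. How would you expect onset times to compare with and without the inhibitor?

I start with the mCherry-BAX made during the first 24 hours. Most should stay cytosolic, cycling on and off mitochondria, though the highest expressers may form puncta early or die and be left behind. The tag and extra BAX could also shift onset relative to native protein. But an N-terminal tag leaves the C-terminal membrane anchor free, and both arms share the construct and that early selection. To mislead, the fusion would have to acquire a different caspase dependence, which seems unlikely.

After staurosporine, BH3-only proteins activate BAX, which inserts and clusters. Cytochrome c release and activation of caspases 9 and 3 follow. Caspases could feed back through BID cleavage, but to advance onset they would need to act before the first puncta. With staurosporine, I expect such feedback mainly to affect later events.

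Finally, the puncta must be seen. Uninhibited cells may bleb and detach while inhibited ones stay put, but puncta normally appear before that loss, so tracking cells from the start should capture their onset. Counting only the cells remaining at three hours would miss some.

I therefore expect about the same onset times with and without Q-VD-OPh, with considerable spread between cells and few new puncta in DMSO-only dishes. I would exclude cells already punctate at time zero and retain nonresponders as censored observations. With inhibition confirmed, matching onsets would indicate that initiating recruitment of this BAX reporter does not need caspase activity.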